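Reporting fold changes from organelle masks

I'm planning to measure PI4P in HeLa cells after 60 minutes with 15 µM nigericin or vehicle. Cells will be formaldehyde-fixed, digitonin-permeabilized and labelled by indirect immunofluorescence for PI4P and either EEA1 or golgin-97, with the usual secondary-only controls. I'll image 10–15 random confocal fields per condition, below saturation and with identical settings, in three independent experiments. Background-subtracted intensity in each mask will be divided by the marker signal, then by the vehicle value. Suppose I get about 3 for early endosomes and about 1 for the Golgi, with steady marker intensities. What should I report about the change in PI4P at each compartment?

Report that nigericin increased PI4P immunofluorescence about threefold at EEA1-positive early endosomes, with no detectable change at the golgin-97-positive Golgi. Give each value with its confidence interval, using the three independent experiments as the replicates and showing their individual means.

Lipid staining does depend on sample preparation, which raises the question of whether missed or mislabelled pools could create this pattern. Formaldehyde does not fix most lipids in place, and no single protocol displays every PI4P pool equally well. However, formaldehyde followed by mild digitonin permeabilization is well suited to internal pools such as those on the Golgi and endosomes. The pool it tends to show poorly is at the plasma membrane, which you are not measuring.

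Your calculation also compares each compartment with itself under identical processing. If the antibody detects only a fraction of endosomal PI4P, that fraction cancels when you divide by vehicle. A constant amount of off-target staining would pull the ratio towards 1, so it would not manufacture an increase. To give a false value of 3, nigericin would have to roughly triple antibody access or off-target binding at endosomes while leaving the Golgi signal and both markers unchanged. Nothing here suggests that. The steady markers also show that the rise comes from the PI4P channel and is not caused by a shrinking denominator.

Suitable wording would be: "After 60 minutes with 15 µM nigericin, marker-normalized PI4P staining increased approximately threefold at early endosomes relative to vehicle, whereas Golgi staining was not detectably altered (three independent experiments, 10–15 fields per condition in each)."

These are relative changes within each compartment, so they do not say which holds more PI4P or whether lipid moved between them. They do support the conclusion that PI4P accumulates on early endosomes while the Golgi level is maintained.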